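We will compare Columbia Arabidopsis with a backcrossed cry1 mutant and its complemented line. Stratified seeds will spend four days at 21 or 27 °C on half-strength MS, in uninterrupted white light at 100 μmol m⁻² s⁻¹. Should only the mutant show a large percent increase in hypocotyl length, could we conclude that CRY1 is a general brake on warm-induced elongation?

A stray background mutation is the standard objection, and your complemented line answers it. My concern is that a general role is being assigned from one environment. When a regulator senses one cue and is tested against another, its apparent function may belong to that particular combination.

Your combination is one in which CRY1 masks the wild-type response, so I expect the result you describe. The conclusion would overreach, however. At about 10, or at 100 after four cool days, wild type responds strongly and cry1 shows the smaller percentage. This reversal is unexplained and rests on a single allele.

Please treat intensity, schedule and day length as one design decision. Test 10, 40 and 100 from germination, and add an arm at 100 with four days at 21 °C before four at the assigned temperature. Include short days, where wild type can respond strongly despite bright light. Report absolute lengths, since tall controls depress percentages, and restrict each claim about CRY1 to the regime that supports it.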